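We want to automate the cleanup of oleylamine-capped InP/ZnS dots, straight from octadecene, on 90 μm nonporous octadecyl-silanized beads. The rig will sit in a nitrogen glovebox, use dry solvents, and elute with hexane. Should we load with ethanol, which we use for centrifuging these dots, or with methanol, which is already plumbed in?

Oxidation is everyone's first fear with InP, but your glovebox covers that. The choice turns on what keeps a particle in place once nothing is spinning it down. Being insoluble doesn't make it sticky. On a smooth support it can be held within a liquid coating, provided the passing solvent leaves that coating intact.

With CdSe/ZnS, octadecene supplies the coating. Ethanol reduces it and produces loose agglomerates that don't adhere. Your crude has the same oil, so I suspect ethanol would cost you product too, although InP is untested.

Start with methanol, because it is immiscible with the oil and should leave it on the beads with the dots inside. To settle it, shake crude and beads with each solvent under UV. You want glowing beads, with no flocs or floating droplets. If methanol gives that, condition and load with it, then wash with about 2 VE, where VE is the volume that clears 99.5% of a dye pulse. Only then use ethanol's greater extracting power, for about 0.5 VE, cutting it short if dots reach the outlet.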